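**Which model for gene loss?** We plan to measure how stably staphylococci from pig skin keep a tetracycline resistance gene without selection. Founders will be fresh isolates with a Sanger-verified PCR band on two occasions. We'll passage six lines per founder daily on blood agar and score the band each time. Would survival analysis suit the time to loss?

**Best answer.** Your entry test, its confirmation and your outcome all use one detection principle. Measurements related like that can be consistent because they share an error. In Giardia typing, two PCRs can return matching sequences while overlooking the same co-infecting type, probably because both amplify it poorly from mixtures.

Your shared weakness is that trace template scores as positive. It can linger for five single-colony passages, or vanish and return. Your model would then estimate the loss of a gene that some founders never had, making it look too unstable.

Two sequenced bands don't prove that a founder is a carrier. Before enrolling it, show roughly one or more copies per genome by qPCR against *tuf*, calibrated with a verified carrier, or find the gene in its genome sequence. Exclude founders around 0.001 or below, and check individual colonies from intermediate ones. Follow the ratio through the passages, and fit your survival model only to lines that began at carrier level.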